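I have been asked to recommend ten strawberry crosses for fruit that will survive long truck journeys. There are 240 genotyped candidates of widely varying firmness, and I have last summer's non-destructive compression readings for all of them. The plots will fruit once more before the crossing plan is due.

My crosses will depend on whichever phenotype trains the model. Compression may carry little genetic signal, and it could conceal fragile skin over firm flesh. I will therefore train our assessors together to give separate nine-point scores, rubbing for skin and squeezing for flesh. After adjusting for assessor and picking date, I will rank parents on genomic predictions for both. The advantage is not widely confirmed, so I will compare heritability and held-out prediction here. Compression takes over only if it matches the scores on both, however well it correlates with them.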